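Equal aggregate sizes in two yeast strains seem to show that a prion protein mutation does nothing. However, the tagged fragment added to trace the aggregates can itself erase the difference, possibly by recruiting the chaperones that break them up. Without the tracer, the mutant's aggregates are larger. Giving both groups the same measuring aid does not ensure that either shows its untreated behaviour.

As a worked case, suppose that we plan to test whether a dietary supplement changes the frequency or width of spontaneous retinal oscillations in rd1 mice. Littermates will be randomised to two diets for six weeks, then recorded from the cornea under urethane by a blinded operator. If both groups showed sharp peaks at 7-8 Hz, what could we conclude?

The diet corresponds to the mutation, the spectrum to aggregate size, and the anaesthetic to the tracer. Randomisation and blinding leave its influence intact. Urethane slows the rd1 rhythm to just this range and narrows the peak by about 4 Hz, so even the control values would be drug-altered. Its mechanism is unknown, and whether it also conceals a dietary effect is only a suspicion. We could report no detectable difference under urethane, but calling the supplement inactive might discard a real effect.

A yeast geneticist can leave the tracer out, whereas this protocol needs a replacement anaesthetic. Record both groups under intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), adding 10% ketamine doses before the first hour ends. On the limited evidence available, controls should peak at 10-15 Hz, consistent with isolated retina, with a width near 5 Hz, whether or not they are paralysed and ventilated. Fit each animal's centre and width, and compare the diets within that regimen, without pooling any urethane recordings.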